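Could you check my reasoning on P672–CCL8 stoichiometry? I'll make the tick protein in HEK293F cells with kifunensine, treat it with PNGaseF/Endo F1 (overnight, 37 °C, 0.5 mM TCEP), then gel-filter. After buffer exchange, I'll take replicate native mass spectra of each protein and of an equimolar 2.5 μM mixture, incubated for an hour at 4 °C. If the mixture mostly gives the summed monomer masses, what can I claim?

The step I'd look at is whether deglycosylation leaves P672 able to bind. PNGase F converts glycosylated asparagines to aspartates, and warm overnight TCEP could reduce some of an evasin's disulfides. At 2.5 μM of each protein, though, the dissociation constant would have to rise to roughly 1 μM before half remained unbound. Evasins typically bind in the nanomolar range, so that means a loss of around a hundredfold or more. More decisively, a dominant complex peak would itself show that enough binding survived. Damage could explain a missing complex, but is unlikely to create a clean one.

Nonspecific association during electrospray is also possible, but at this concentration it usually gives minor peaks rather than the main species. Your separate spectra will also show whether either protein self-associates, which matters because CCL8 can dimerise.

So if the main species has the mass of one P672 plus one CCL8, using your measured deglycosylated mass and consistent charge states, you can claim that they form a predominantly 1:1 complex under these conditions. If CCL8 alone shows dimers, that also suggests P672 binding competes with dimerisation. State that the P672 was deglycosylated, and don't infer an affinity or binding site from this measurement.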